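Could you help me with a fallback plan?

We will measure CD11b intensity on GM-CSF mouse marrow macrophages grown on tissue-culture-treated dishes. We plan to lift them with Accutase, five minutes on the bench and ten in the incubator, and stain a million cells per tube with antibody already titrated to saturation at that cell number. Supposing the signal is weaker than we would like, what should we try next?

Most people would add antibody, but yours is already saturating.

I would look earlier, where the cells meet an agent chosen to break proteins down. Helpful pretreatments often remove more than intended, beginning with whatever is exposed or lightly attached. In mitochondrial import assays, precipitating and unfolding a protein to ease its entry can actually hinder it, probably because accompanying helpers are lost.

Your pretreatment is the warm Accutase, and it lowers CD11b staining, probably by cleaving the protein. A brighter dye would leave you underestimating what the cells originally carried.

Try ten minutes of Accutase wholly at room temperature, which gives staining comparable to an enzyme-free harvest. Expect many cells to stay attached, and resist giving them heat or extra time. Scrape them gently and pool them with the released cells in cold medium with 10% serum. Alongside, lift one dish with EDTA on ice for 15 minutes and scraping. If Accutase still gives dimmer live cells beyond replicate variation, shorten it or use EDTA.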